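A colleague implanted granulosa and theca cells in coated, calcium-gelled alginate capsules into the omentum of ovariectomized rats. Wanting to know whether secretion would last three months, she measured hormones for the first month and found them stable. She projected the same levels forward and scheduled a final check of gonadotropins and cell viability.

Her final check could pass despite fading estradiol. A decline can begin around days 40-60 with progesterone unchanged, gonadotropins suppressed and capsules intact, viable and scarcely fibrotic. She should assay estradiol weekly through day 90, alongside progesterone. Labs get conflicting outcomes for unknown reasons, and uncoated subcutaneous beads can hold for twelve weeks, so only her own curve will tell. If estradiol alone drops, she should suspect the gel, possibly calcification, before luteinization. Strontium crosslinking may prevent both deposits and decline, but evidence is sparse, so she should test it against calcium.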